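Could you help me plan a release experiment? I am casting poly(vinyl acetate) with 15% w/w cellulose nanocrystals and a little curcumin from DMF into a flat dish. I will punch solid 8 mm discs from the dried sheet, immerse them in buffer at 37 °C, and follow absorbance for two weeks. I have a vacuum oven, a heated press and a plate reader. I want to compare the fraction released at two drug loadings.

Most people would simply cast, dry, punch and soak, and that is the right plan here. This material needs pressing on its mold at 90 °C for an hour when it carries microchannels, because cast channels 100 µm wide lose at least half their depth during soaking and thermal bonding. Your discs are solid and release drug from their surfaces, so there is no channel to preserve.

1. Cast at least three independent sheets per loading, plus a drug-free blank, with the same mass of solids per dish area.
2. Vacuum-dry at 60 °C for one week, protected from light, and confirm that the mass has stopped falling.
3. Punch discs away from the rim. Record the mass and thickness of each, since thickness affects release rate.
4. Extract spare discs from each sheet and assay them to find the actual drug content.
5. Choose a buffer with enough surfactant to dissolve the entire dose several times over. Curcumin is poorly soluble and can degrade in buffer, so incubate a known solution alongside to check its stability.
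6. Place each disc in a capped vial with a known volume of medium, and shake gently in the dark at 37 °C.
7. Collect and replace all the medium at 1, 4, 8 and 24 hours, then daily. Shorten the interval if the known solution fades between collections.
8. Read absorbance against standards in the same medium, subtracting the blank.
9. Multiply each concentration by the collected volume, sum these amounts over time, and divide by the disc's starting drug content.
10. Extract the spent discs to see whether released and remaining drug account for the dose.

Plot the mean and spread for each loading, treating sheets as the replicates. Go ahead with the discs as cast, and leave the press switched off.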